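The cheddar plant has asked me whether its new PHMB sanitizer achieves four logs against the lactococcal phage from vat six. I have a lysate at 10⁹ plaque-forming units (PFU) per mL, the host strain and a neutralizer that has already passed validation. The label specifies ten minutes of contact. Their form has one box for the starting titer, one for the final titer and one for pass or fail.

Two titers won't answer this. PHMB can clump phages that remain infectious, and I would count each clump as one survivor. The neutralizer validation can't reassure me, since it involves only quenched product.

I need to see whether the numbers hold together across time and dilution. I'll run three independent trials in 1% whey, with doses around and including the label's, plus a water control. Samples taken beforehand and at 2, 10, 20 and 30 minutes go straight into neutralizer at 1:50. I'll plate successive tenfold dilutions past where I expect blanks, because dilution may loosen clumps.

Each plate gets its own titer: plaques × 50 ÷ (mL plated × dilution). Do neighboring dilutions agree? Does any later sample rebound beyond the control's scatter?

Recurring disagreement or rebounds mean I write "not quantifiable, aggregation suspected," without averaging. My highest well-supported titer at ten minutes or later becomes minimum survival. If that exceeds one ten-thousandth of the control, the product fails anyway.

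Even orderly counts earn only "reduction in PFU" until electron microscopy shows damaged particles.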